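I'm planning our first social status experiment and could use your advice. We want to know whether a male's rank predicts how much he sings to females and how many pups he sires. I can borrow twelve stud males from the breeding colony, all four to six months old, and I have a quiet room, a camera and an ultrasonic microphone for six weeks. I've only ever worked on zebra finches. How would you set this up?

I'd change the animals first. Stud males are usually housed apart from other males, so they have no rank within a group, and putting unfamiliar, sexually experienced adults together can cause serious injuries. Ask instead for males housed in groups of three or four since weaning. Three cages of four would make a pilot, while eight to ten cages is a more realistic study. If studs are all you can get, keep them separate and ask whether song predicts siring, with urine marking as a rough index of territoriality.

Spend the first week on handling, marking and two days of training to cross a tube about 30 cm long and 3 cm in internal diameter. In weeks two and three, test every pair of cagemates daily, alternating entry sides. The mouse that backs out loses, and four consecutive days with the same order is a reasonable criterion for stability.

If you want to rank studs, tube tests alone may not give a stable order, as strangers seem to need territorial encounters first. Assign matched sets of four, still housed singly, and in week two let each pair meet once in each male's cage for 30 minutes, with veterinary approval, supervision and a rule for stopping fights. Then tube test daily for at least a week, expecting the more defensive males to rank lower. Results vary between labs, so check that winners repeat above chance and the order holds.

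In week four, record each male on three separate days, for five minutes with an unfamiliar adult female after habituation. Sample at 250 kHz or more, skip the bedding because it rustles, and balance female identity and oestrous stage across ranks. Females call too, though much less, so use fresh female urine if you need strictly male song. Give all males a brief encounter with a female beforehand, then recheck ranks and watch for fighting. DeepSqueak can extract call counts and durations.

Do the breeding last, since the males may not be safe to regroup. House each with two young adult females for a week and count pups at birth. Gestation takes about 19 days, so births will run past your six weeks, and you'll need housing and approval to cover them. This measures fertility without competition, whereas competitive siring needs a mate choice arena and paternity genotyping.

Make call rate your main outcome, because litter size depends heavily on the mother, and account for cage and repeated recordings in the analysis.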